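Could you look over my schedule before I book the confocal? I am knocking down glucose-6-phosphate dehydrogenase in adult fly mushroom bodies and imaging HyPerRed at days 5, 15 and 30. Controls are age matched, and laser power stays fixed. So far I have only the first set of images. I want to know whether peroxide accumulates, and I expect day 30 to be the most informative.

Day 30 is your riskiest point, because prolonged knockdown may darken HyPerRed beyond normal ageing, mimicking low peroxide. Evidence for this is limited, so test your own flies. At each age, confirm that both genotypes exceed sensorless background, brighten with peroxide and fall back with pyruvate. Start with 600 µM and 10 mM respectively, adjusting these larval conditions as needed. Compare only ages where both pass, and tally dark brains as unmeasurable. For day 30, fix siblings and measure lipid damage as mushroom body 4-hydroxynonenal staining divided by N-cadherin staining.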